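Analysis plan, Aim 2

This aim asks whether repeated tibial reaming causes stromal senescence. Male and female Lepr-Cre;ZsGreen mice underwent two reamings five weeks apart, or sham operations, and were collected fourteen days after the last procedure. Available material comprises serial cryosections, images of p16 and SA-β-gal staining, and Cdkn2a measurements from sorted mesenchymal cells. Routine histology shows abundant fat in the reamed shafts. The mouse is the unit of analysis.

Conventional scoring pools all marker-positive ZsGreen cells, but this includes newly formed adipocytes, which retain the label and probably carry most of the signal. Sorting largely loses them, so qPCR cannot resolve their contribution.

We will therefore co-stain for perilipin and LepR, assign nuclei in z-stacks, and score labeled adipocytes, perilipin-negative LepR-positive stroma, and remaining cells separately. Each class's density, share of all positives, and positive fraction will be compared with same-sex shams. Concluding that stromal senescence increased will require, at minimum, a higher positive fraction within stroma.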